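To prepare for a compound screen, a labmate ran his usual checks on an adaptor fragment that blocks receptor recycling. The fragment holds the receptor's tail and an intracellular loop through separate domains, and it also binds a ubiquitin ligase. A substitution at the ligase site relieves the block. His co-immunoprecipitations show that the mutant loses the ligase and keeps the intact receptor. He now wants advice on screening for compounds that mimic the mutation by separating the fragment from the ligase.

Before ordering compounds, test the mutant's two receptor contacts one at a time. The screen assumes that losing the ligase restores recycling. However, either contact might bring down the intact receptor alone, so his blot could look normal even if the substitution broke the other.

He should immunoprecipitate the wild-type and mutant fragments, exactly as used in the recycling assay, with intact receptor, receptor lacking the tail site, and receptor lacking the loop site. Removing the tail site tests the loop contact, and vice versa. Inputs must be comparable, and each comparison counts only if wild type binds.

If both contacts survive, the ligase interface becomes a reasonable screening target. If one disappears, the block may require the ligase, that contact, or both, and even a perfect ligase-displacing compound might leave recycling blocked. In that case, he should seek a substitution that spares both contacts and check whether truncations unable to bind the ligase still inhibit. These pull-downs can guide the decision, although they establish neither affinity nor direct contact.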